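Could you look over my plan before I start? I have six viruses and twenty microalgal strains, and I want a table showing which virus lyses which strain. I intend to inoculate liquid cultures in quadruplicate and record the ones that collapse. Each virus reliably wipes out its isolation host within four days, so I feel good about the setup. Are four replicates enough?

Whether a strain scores as lysed depends partly on the assay format. Some strains survive in liquid yet clear in soft agarose, and a few do the opposite. Extra flasks cannot expose this, and a highly susceptible isolation host tends to lyse either way.

Put your effort into running all 120 pairs both ways.

1. Split each starter culture between the formats, keeping lysate, lighting and temperature identical.
2. Set exponential-phase cells in 0.15% agarose medium and spot 3 µl of lysate twice. On day seven, record strong, small or turbid, or no clearing.
3. Start flasks near 10^6 cells and 10^7 particles per ml. Plot infected divided by control fluorescence for about fifteen days, watching for late decline or regrowth.
4. Count particles and calculate ln(final/initial concentration). Verify rises by titrating on the isolation host against a cell-free control.
5. Retest mismatches with serial dilutions, looking for individual plaques as evidence of propagation.

Give plates, liquid and virus production their own columns. Call repeatable mismatches "assay-dependent" and double negatives "no detected lysis".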